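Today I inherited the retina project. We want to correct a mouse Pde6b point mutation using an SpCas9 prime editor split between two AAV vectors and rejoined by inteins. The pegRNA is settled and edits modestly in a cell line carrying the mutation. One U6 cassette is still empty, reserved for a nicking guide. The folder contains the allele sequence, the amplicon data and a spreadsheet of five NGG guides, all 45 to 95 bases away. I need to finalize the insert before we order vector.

None of those five guides overlaps the edit. They are all PE3 guides, able to nick unedited DNA while the pegRNA nicks the other strand. That invites indels, and I cannot discard damaged photoreceptors afterward. I would prefer a PE3b guide, which mostly waits until the edit exists.

The spreadsheet only covers NGG, so I cannot conclude that there isn't one. The rejoined editor has ordinary SpCas9 PAM recognition, including weak activity at NAG, and a weak nick may be enough. Including NAG gives me about twice as many candidates.

I'll write out the mutant and corrected alleles, including any silent changes. On the corrected version, opposite the pegRNA protospacer, I'll mark every 20-base target followed by NGG or NAG. Those whose protospacer changes or whose PAM appears with the edit go on the order first, however close the nicks are. New PAMs and changes within about ten bases of the PAM rank highest, with NGG breaking ties. An NAG that becomes NGG is only partly selective. Spare slots go to the spreadsheet guides.

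For U6, if a spacer's first base isn't G but its second is, I may trim it to 19 bases, although that practice is borrowed from pegRNAs.

I shouldn't package an NAG guide on faith. The evidence is slim, some may be inactive, and a single changed base may discriminate poorly. I'll first sequence replicate cultures given the split editor, alongside untreated and pegRNA-only wells. From correct, indel-free read fractions, I'll calculate (treated − baseline)/(1 − baseline). Among guides that beat the pegRNA alone and stay below our indel ceiling, the best correction-to-indel ratio wins.

If none qualifies, I'll omit the nick. Should editing stay clean but low, I can try a non-nicking guide with a 14–15-base spacer, 30–60 bases from the pegRNA on either strand, and measure indels again.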